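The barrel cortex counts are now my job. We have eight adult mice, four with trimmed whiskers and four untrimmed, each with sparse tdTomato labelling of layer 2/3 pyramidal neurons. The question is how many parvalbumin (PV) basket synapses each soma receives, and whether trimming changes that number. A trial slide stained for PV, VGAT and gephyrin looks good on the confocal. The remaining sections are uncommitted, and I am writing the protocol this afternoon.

My biggest decision is what qualifies as a synapse, and gephyrin should not be a condition. Something like 20–35% of true inhibitory synapses on these somata may have no detectable gephyrin. Those that do have it tend to have boutons almost twice as big, and their share differs greatly from cell to cell. Requiring it would give me a low, size-biased count that could shift with trimming even if no synapse disappeared. Accepting everything that touches would instead include terminals aimed at neighbours.

First, I will add the GABA-A receptor α1 subunit to the panel alongside tdTomato, PV and VGAT, moving gephyrin to the fifth channel.

Second, I will build each soma's surface and identify all boutons on it that contain both PV and VGAT, leaving gephyrin turned off. I will test loose and strict size cutoffs, because the strict ones tend to remove the very boutons I am trying to keep. Around 100 appositions per soma would be plausible.

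Third, I will keep contacts that have α1 between the bouton and the tdTomato surface. To validate the distance limit, I will displace the receptor channel and see how many contacts pass by chance.

Fourth, I will reveal gephyrin and examine every optical plane of each contact before marking it detected or undetected. I expect it at very roughly 65–80% of true synapses and at a smaller share of appositions. I will not lower the threshold to make everything colocalise.

Fifth, I will list appositions, receptor-confirmed synapses and the gephyrin-positive fraction for every cell and mouse, with no blanket correction, and compare groups at the animal level.

These proportions are not firmly established, and labs report different things. My own checks will be bright dendritic gephyrin at the same depth and array tomography of some negative contacts. Until then, my counts remain estimates.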